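When does a blank result mean that nothing is there? Plant viruses are often sought by sequencing the small fragments into which the host cuts their RNA. A pool of mostly infected plants can nevertheless yield almost none, possibly because this defence is weak in persistent infections.

Immunologists face a similar difficulty when checking whether T cells react to normal tissue. The cells may release their granules, showing recognition, while producing hardly any of the cytokine TNFα, which probably needs a stronger stimulus. Each assay records a sequel to the event of interest, and the sequel is not guaranteed.

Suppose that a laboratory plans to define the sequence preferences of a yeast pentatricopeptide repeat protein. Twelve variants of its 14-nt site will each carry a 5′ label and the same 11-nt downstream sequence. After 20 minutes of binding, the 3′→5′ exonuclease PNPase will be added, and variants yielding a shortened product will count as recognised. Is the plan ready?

Here too, one event is inferred from a later one, so cases that stop halfway will be counted as absent. Binding stands where infection or recognition stood, and enzyme arrest stands where fragment or cytokine production stood. The protein could appear more selective than it is, or seem to recognise nothing.

The particular hazard is the 3′ tail, from which PNPase can continue through an occupied site, probably displacing the protein. With one yeast protein, 8 nt is apparently sufficient. Since results differ among laboratories, first compare the native site with and without its tail.

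For the initial panel, end each RNA 0–1 nt after the site, with a 3′ hydroxyl. Expect no shorter product, and score full-length survival relative to a protein-only lane. Verify that each RNA is degraded when BSA replaces the protein, and examine unprotected variants by gel shift. Reserve tailed substrates for boundary mapping with an enzyme such as Dis3.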